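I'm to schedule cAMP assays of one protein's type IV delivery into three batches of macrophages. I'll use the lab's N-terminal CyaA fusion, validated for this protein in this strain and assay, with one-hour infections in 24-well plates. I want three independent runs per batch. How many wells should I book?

The count rests on one tagged version, and attachments can impair their carriers. A Toxoplasma kinase with a fluorescent degradation tag can support gliding poorly before any depletion, probably owing to bulk. Likewise, some type IV substrates need CyaA at the C-terminus, whatever the signal rule or their relatives suggest, so new candidates need both orientations before a negative counts.

That trap requires a placement that prevents detectable delivery. Mine is already known to work for this very protein under these conditions.

One orientation will do, then. I'll run the fusion in wild type and secretion mutant, plus reporter-only and uninfected controls, all in triplicate. That's twelve wells per run, and 108 across the nine runs.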